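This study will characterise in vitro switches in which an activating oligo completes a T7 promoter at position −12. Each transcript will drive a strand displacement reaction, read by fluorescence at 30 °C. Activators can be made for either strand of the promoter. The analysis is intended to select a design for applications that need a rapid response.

Treating both activator placements as equivalent and comparing final fluorescence would miss a real difference, because saturation hides speed. A non-template nick transcribes more slowly than a template nick, and the displacement takes about twice as long.

We will therefore analyse the placements separately for each transcript, using one enzyme batch alongside intact-promoter and activator-free controls. We will report onset delay and half-time as measures of response, without converting them to transcription rates. Unless those curves disagree, we will select a continuous non-template strand with a template-completing activator, reserving the reverse for deliberate delays.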